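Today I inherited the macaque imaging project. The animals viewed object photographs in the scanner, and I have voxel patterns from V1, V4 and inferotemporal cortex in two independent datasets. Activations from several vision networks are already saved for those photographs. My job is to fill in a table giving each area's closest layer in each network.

My table could replicate beautifully and still depend on my scoring rule. Ridge regression reweights units, forgiving features the monkeys lack. Representational similarity analysis compares stimulus dissimilarities without reweighting, so it penalizes those features. Neither is established as correct.

I'll make a cross-validated table with each, convert layers to relative depths, and correlate the two tables. Then I'll correlate each metric's depths across datasets. Poor replication means noise. Strong replication with much weaker agreement between metrics means the metric matters. I'll name layers outright only where both agree, even if that leaves only an ordering of areas.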